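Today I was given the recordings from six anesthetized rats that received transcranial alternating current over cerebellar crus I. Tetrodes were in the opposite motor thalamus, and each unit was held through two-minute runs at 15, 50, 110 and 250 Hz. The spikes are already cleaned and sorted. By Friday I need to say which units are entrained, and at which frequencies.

These spikes are shaped by converging output from folded cortex, where differently oriented Purkinje cells probably respond on alternate half-cycles. I should therefore expect many units to fire at two opposite phases, especially where stimulation works best. Their phase vectors would cancel, leaving the usual locking value near zero.

For every unit and frequency, I will view the histogram of phases θ and compute |mean(exp(2iθ))| alongside |mean(exp(iθ))|, since doubling superimposes the peaks. I will call the unit entrained when the bigger number tops a cautious 4.2/√N for N spikes.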